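To count rare immune cells called innate lymphoid cells, researchers use mice in which those cells glow. T cells glow too, so anything displaying a T cell receptor is discarded. Yet T cells showing little receptor escape the purge, and the count can be inflated severalfold.

Biochemists have an antibody meant to detect two neighbouring phosphates on a myosin subunit. It behaves well in ordinary extracts, but also recognises a mutant with only one, probably because it mainly senses a phosphate that is normally accompanied by the other. Both tests seem exclusive until an overlooked candidate comes along.

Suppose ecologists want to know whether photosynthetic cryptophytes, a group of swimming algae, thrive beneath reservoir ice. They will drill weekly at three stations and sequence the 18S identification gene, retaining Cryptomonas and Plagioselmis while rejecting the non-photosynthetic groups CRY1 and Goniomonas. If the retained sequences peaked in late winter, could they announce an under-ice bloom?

Rejecting two groups is their version of discarding receptor-bearing cells, and the genus names, like the antibody's label, describe only the forms already examined. Cryptophytes with no visible chloroplast apparently receive those same names. The evidence is indirect and comes from spring, but it gives reason to suspect that a winter "bloom" could consist of grazers.

The filtered sequences alone therefore can't support the announcement. The photosynthetic curve must come from cells preserved on each visit, tagged with a fluorescent probe for cryptophytes and inspected individually for the red glow of a chloroplast. Known algae should be processed alongside to confirm that the glow survives. The team should claim a bloom only if chloroplast-bearing cells per millilitre rise, ideally together with cryptophyte pigments.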